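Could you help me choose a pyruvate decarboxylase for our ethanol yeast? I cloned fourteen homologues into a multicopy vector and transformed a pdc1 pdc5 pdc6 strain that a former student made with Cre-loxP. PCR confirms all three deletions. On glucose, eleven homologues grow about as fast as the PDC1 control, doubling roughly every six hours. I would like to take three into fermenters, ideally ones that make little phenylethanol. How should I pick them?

Hold off on picking, because your PDC1 control is slow. Healthy yeast typically doubles in two hours or less on glucose. Repeated Cre-loxP recycling can rearrange chromosomes without affecting your PCR checks, and a background defect could hold strong and weak enzymes to the same pace.

1. Start a replacement host now if editing is routine. Use Cas9 in your production background to remove PDC5, PDC6 and, since phenylethanol matters, ARO10. Delete PDC1 last, keep THI3, maintain the cells on ethanol and glycerol, and cure the guide plasmids.

2. For each host, grow its wild-type parent, empty-vector control and PDC1 rescue in the same glucose medium. Fit µ from the exponential slope of ln(OD) against time, then calculate µ(rescue)/µ(wild type). Plasmid burden can keep this below one, but around a third with bunched candidates suggests a ceiling.

3. Retest all fourteen in a host that recovers well, since today's top three may reflect noise. If they still tie, assay extracts.

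4. Measure ethanol yield and phenylethanol before choosing. A slower grower may give the cleaner product.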